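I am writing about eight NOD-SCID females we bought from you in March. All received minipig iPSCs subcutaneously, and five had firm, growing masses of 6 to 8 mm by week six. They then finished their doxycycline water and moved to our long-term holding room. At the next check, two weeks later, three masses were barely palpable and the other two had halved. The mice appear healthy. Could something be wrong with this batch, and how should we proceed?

The likeliest cause is the end of the doxycycline, rather than the mice. If your iPSCs carry dox-inducible reprogramming factors, they probably still depend on them, as many pig lines do. After withdrawal, the cells stop dividing and die or differentiate, so even established masses can shrink within days.

Immune rejection is less likely, although NOD-SCIDs retain some innate immunity and occasionally develop functional lymphocytes. Five grafts regressing together just after withdrawal fits that poorly, and a room move alone is unlikely to explain it.

I would collect both larger masses now, since they may already contain all three germ layers and waiting risks losing them. Request H&E, Ki-67 and OCT4, plus βIII-tubulin, smooth muscle actin and SOX17 with a pig-specific marker. If your protocol allows, restart the original dox dose in the other three mice with masses and measure twice weekly. Regrowth within two to three weeks would strongly support dependence, though no regrowth could simply mean too few cells survived. Also withdraw dox in culture for a week and look for colony collapse.

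For the next cohort, continue dox until each mass approaches 10 mm, within your humane limits. Then switch to plain water and collect seven days later. Your line's timing may differ, so measure daily and collect sooner if the diameter halves or falls to 5 mm. If that yields no differentiated tissue, pilot a taper or longer withdrawal, or switch to a line that maintains endogenous pluripotency genes without dox.

If your cells are not dox-inducible, or histology shows dense lymphocytes, send us the order details so we can investigate, and consider NSG hosts.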